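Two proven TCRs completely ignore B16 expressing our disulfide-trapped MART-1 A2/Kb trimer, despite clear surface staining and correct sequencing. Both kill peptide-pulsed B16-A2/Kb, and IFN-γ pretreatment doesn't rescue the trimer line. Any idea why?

My best bet is the trimer design, since staining only proves surface expression. Does yours use mouse beta-2 microglobulin? In order of likelihood:

- The trap distorts presentation, or mouse beta-2 microglobulin destabilizes the human domains. A2/Kb trimers built with the mouse protein can go unrecognized with either the trap or Y84A, so switching to Y84A alone may not help. Rebuild with human beta-2 microglobulin, native Y84, a cysteine-free linker and H74L (mature numbering) to help stabilize peptide binding. Which change matters is uncertain, so confirm it works for MART-1 and vary them separately if needed.
- Signal cleavage leaves the wrong peptide start. Check SignalP and change the leader if needed.
- The peptide sits poorly, especially if it's native MART-1. Use the A27L decamer, provided both TCRs recognize it.

While you reclone, pulse the trimer line with your working peptide. Rescue suggests poorly occupied grooves, while no rescue is inconclusive because a closed trap resists exchange. Then test the variants by transient transfection in 293T cells with an overnight IFN-γ readout, and confirm the best in B16, since 293T cells supply their own human beta-2 microglobulin and HLA-A2.

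As a fallback, put an ER-targeted minigene into your B16-A2/Kb line, which already presents pulsed peptide well. A ubiquitin-fused minigene is another option, but it depends on peptide transport and loading, which may be poor in these cells.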